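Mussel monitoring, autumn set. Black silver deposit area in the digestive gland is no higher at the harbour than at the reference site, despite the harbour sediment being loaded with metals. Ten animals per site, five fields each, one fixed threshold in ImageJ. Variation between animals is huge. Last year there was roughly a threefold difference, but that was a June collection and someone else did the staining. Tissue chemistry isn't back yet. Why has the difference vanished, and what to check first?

My best bet is that the staining changed, with season a close second. First, recut a few of last June's blocks from both sites and stain them in one run with autumn sections. If the June difference disappears, suspect the method. If it persists, look to season or autumn sample handling.

- Development or thresholding may be hiding the contrast. Overdevelopment saturates both sites, and a fixed threshold doesn't transfer between runs. Inspect the overlays, match fixation, thickness, temperature and illumination, and try a short development time series.
- Season may have narrowed the real difference, since spawning and feeding alter lysosomes and metal concentrations. Check gonad stage and shell length, and compare like months in future.
- Sampling noise may be masking a smaller effect. Measure deposit per area of digestive epithelium, excluding lumina, in 10 to 15 systematically chosen fields, scored blind. Treat each animal as one replicate, and aim for 20 per site next time.
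- Exposure may really be similar, because sediment metals aren't necessarily available to mussels. Check whether the harbour fell or the reference rose.

If the chemistry shows a clear harbour excess, suspect the stain or metals it detects poorly. If it is also flat, the result is probably real. Until then, report the comparison as inconclusive, and include a control block in every run.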